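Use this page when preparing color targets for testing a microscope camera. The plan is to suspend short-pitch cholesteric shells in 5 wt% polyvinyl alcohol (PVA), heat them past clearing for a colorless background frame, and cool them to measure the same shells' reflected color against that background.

1. Choose PVA that is at least 98% hydrolyzed. Shells of 6OCB-1-ene/RM257/S5011 with HDDA stay whole in it, but in the usual 87–89% grade they burst within seconds of cooling from isotropic. For other mixtures, where survival is unsettled, use the same default.
2. Dissolve it hot, at 5 wt% for both aqueous phases, because both surfaces need stabilizing.
3. Make the shells while cholesteric and anneal for about 12 hours so they align. Expect few or no focal conic domains on heating.
4. After the background frame, cool at 3 °C/min. Color returns irregularly, so average it over each shell.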